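Cut a tadpole's tail, stain it at once for RNA, and the notochord, the rod down its middle, colours strongly. A day later it may barely stain. You might think that a gene had switched off, but healing has closed the reagents' way in.

Now take rat brain. The vessel stretches most thickly sheathed by astrocytes often fail to stain for collagen IV, possibly because the sheath obstructs the antibody. Count only stained vessels and you underestimate how much sheathing there is.

In both, identical handling need not give identical access, and the protected share of a sample can shape the result.

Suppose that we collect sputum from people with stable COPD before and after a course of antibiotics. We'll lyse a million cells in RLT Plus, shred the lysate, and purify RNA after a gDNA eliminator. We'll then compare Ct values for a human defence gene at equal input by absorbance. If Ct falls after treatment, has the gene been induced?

You can't yet say. Our sealed rod, or sheathed vessel, is the bacterium. It probably survives lysis, denying the column access to its DNA, and that DNA ends up with our RNA. Notice the difference from staining: what is protected adds to our reading. Before treatment, absorbance may include a good deal of bacterial DNA, so we load too little RNA. If antibiotics thin out the bacteria, we load more real RNA afterwards, and Ct falls with no induction at all.

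Longer digestion helps the tadpole stain, but prolonged or repeated DNase degrades our RNA. Instead, break the bacteria first. At both visits, vortex the cells in lysis buffer for 5 minutes with mixed 0.5 and 1.0 mm ceramic beads. Spin for 1 minute at 12,000 × g and load the eliminator with the supernatant. Bacterial RNA remains, so normalise to stable human transcripts too. And before you interpret any shift, run universal bacterial PCR without reverse transcription, which should now be blank at both visits.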